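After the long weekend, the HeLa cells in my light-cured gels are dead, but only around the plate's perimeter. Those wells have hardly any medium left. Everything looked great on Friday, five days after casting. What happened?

The outer wells almost certainly dried down over the weekend. Perimeter wells evaporate fastest, and the concentrated salts kill cells even before the gel dries. Five healthy days and surviving inner wells clear your casting and curing.

1. Check the incubator's water pan first, and refill it with sterile water. If other people's plates also lost volume, low humidity or a poorly sealed door is the likely trigger.
2. If only your plate suffered, suspect too little medium or a spot near the fan or door. Move it, and feed just before long breaks, using about 200 µL per well in a 96-well plate, 500 µL in a 48-well or 1 mL in a 24-well.
3. Next time, put gels only in the inner wells and fill the perimeter with sterile PBS or water.

To test the fix, weigh a plate of PBS before and after a weekend and inspect the corner wells. If it still loses much liquid, use a breathable seal designed to limit evaporation or a vented humidity box, or arrange a midweekend feed.

Recast the dead gels and give the survivors a full medium change now, since topping up leaves the excess salt behind. Leave any wells that lost noticeable volume out of quantitative comparisons.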